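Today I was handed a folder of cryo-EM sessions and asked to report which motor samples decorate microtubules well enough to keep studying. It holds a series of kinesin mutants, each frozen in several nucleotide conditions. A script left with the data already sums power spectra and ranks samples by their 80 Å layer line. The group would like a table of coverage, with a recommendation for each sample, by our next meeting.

Before running the script, I should ask what it measures. Its score varies approximately as f² × exp(−4π²σ²/80²), for occupancy f and root-mean-square axial displacement σ in ångströms. Mutations and nucleotides could change either one. About 15 Å of motion removes three quarters of the signal without a single head detaching, so I could end up rejecting good binders. My table needs separate columns for coverage and order.

First I need bare microtubules and saturated wild-type replicates, imaged like the samples. I will look through the micrographs, tally and exclude damaged filaments, and note shaggy coats, which hint at disordered heads.

The coverage column matters most. I will align and sum segments in real space, with no preference for those that look decorated. After matching protofilament number and defocus, I will average each sum along its axis and scale it to the tubulin wall. Then I will integrate the outer density, M, over a band generous enough for smeared heads. Peak height and periodic contrast would bring the same bias back. My score will be C = (M − M_bare)/(M_saturated − M_bare), with a cutoff drawn from the saturated replicates' spread and errors from bootstrapping micrographs.

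The script can fill the order column, read against both controls. If density and line are both strong, I will write "ordered". If only the density is strong, I will write "disordered" and pass the sample. I will consider dropping it only if density is low too.

C has little validation behind it, and extremely mobile heads might escape my averages. I will therefore request co-sedimentation for conflicting results and uncertain rejections, in the same buffer and nucleotide, with a no-microtubule control. That includes ADP samples, since a mutant may bind tightly even there.

I should also warn the group that disordered samples may reconstruct poorly, however interesting their biology.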